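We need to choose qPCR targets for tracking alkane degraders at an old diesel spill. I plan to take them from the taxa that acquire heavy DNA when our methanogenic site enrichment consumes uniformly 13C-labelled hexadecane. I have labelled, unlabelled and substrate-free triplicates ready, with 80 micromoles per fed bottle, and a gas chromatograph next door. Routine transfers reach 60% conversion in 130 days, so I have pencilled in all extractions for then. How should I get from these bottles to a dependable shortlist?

Your shortlist depends most on harvesting the treatments at equal conversion. Fully labelled hexadecane can be degraded a month or two late, which the small ordinary isotope effect would never lead you to expect. Extracting everything on day 130 could miss degraders that are still barely labelled, or make growth-stage differences look like labelling. Your field assays would inherit those mistakes.

1. Keep up to 260 days available for the labelled bottles.
2. Read methane weekly and subtract the substrate-free mean. Full conversion is 80 × 12.25 = 980 micromoles.
3. Harvest each treatment as it reaches about 590 micromoles net, or 60%, and freeze the pellets. Avoid the plateau, where cross-feeding could put secondary consumers on your list.
4. Run the gradients and select taxa enriched in heavy fractions relative to the controls matched by conversion.
5. Design primers only for candidates supported across replicates.

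The delay is sparsely documented and its cause is unknown, so let the readings set the dates. If your two methane curves coincide, a single harvest is fine.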